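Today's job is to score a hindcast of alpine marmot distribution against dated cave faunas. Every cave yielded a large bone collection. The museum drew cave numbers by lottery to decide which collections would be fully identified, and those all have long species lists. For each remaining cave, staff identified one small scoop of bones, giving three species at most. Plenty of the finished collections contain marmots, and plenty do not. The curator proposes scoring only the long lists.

I will set aside the short lists and score the fully identified collections, as proposed. One scoop can easily miss a marmot, so counting those caves as absences could penalise correct predictions.

Would this change the kinds of places I am testing? That becomes a problem when rich sites, including those without the animal, sit disproportionately in predicted-suitable country. Removing poor sites then strips out easy true negatives and can lower specificity and AUC. Here, however, a lottery decided which caves got long lists. The retained caves are a random sample, so list length has no systematic connection to suitability. I get more trustworthy absences at the cost of a smaller sample, and both classes remain plentiful.

I will fix the threshold on modern records and match each fauna to every time slice its dates overlap. Sensitivity is the fraction of presences predicted suitable, specificity is the fraction of absences predicted unsuitable, and the true skill statistic is their sum minus one. I will report these with AUC, counts and prevalence, noting that even a complete collection can miss a local species.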